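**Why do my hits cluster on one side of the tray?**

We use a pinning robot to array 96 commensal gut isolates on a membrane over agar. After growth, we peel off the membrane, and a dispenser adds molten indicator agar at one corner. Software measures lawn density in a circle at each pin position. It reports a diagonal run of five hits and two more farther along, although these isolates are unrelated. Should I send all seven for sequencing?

Hold the sequencing and open the uncropped image. Your software assumes that an inhibitor stays at its pin position. A peptide that enters agar poorly can remain on the surface after the membrane comes off, and the dispensed agar may push it across other positions. One producer could thus generate both the run and the outlying hits.

Draw the pin grid and dispensing point on the image. Look between the measurement circles for connecting trails, and log those separately from isolated patches. Flag every position they cross as unresolved. The upstream end is a useful lead, but it does not prove ownership.

Next, grow each candidate on a separate plate and process a membrane without cells in parallel. If the source is unclear, extend this to the entire array. Sequence the isolates that reproducibly inhibit alone, however untidy the clearing.

Movement by the overlay is an inference, so check it on your instrument by dispensing from another corner and seeing whether the trails turn. Simply skipping alternate pins is unreliable, because no safe separation has been established.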